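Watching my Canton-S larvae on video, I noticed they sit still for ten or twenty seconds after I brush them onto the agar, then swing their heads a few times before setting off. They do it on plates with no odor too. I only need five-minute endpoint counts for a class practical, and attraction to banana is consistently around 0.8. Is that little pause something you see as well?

That pause is normal larval behavior, and you don't need to change anything. Larvae commonly stop or contract after being touched and moved, then sweep their heads to sample their surroundings before crawling off. Seeing it on odorless plates fits a response to handling. Twenty seconds is only about 7% of your five minutes, and a consistent attraction score of 0.8 is excellent for a class practical.

Students will be rougher and slower than you, so a few things are worth putting on the handout:

- Lift the larvae with a soft, damp brush, since prodding them can prolong the pause.
- Transfer as little water as possible, because larvae can get held in a droplet.
- Start the clock at the same point each time, such as when the lid goes on, with no correction for the pause.
- Use the same counting rule you used for your own trials, including how to score larvae still in the middle.

Tell them to expect the wait so they don't poke the larvae to get them going. Your video would make a good introduction, too, since those head swings are also how larvae compare odor concentrations and steer toward the banana.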